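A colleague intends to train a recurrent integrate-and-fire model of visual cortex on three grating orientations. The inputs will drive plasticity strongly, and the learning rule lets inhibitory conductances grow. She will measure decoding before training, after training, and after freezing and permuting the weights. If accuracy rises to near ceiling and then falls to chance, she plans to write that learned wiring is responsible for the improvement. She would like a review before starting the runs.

The inhibitory conductances are free to grow, so her before-and-after comparison changes the overall balance along with the wiring. In this kind of simulation, stronger inhibition is enough to deliver nearly the whole improvement. The permuted network can still fall to chance, for reasons nobody has established. Its failure would show that one network is breakable and would leave her claim untested.

I recommend adding a random network that never learns but has the trained balance. For each synapse class, she should multiply mean peak conductance, including weights, by decay time and by the absolute gap between resting and reversal potentials. The inhibitory product divided by the excitatory product is g. She should then sample new weights from the starting distribution, scale inhibition by final g over initial g, and leave plasticity off.

The initial, trained and matched networks should see the same gratings, each with its own newly fitted readout, scored on held-out trials over several seeds. I would approve the plan with this addition, and have her credit none of the recovered gain to a need for learned wiring.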